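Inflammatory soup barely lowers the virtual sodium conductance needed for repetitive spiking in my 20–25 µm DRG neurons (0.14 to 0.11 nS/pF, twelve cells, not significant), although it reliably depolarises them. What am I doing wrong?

Probably nothing. The depolarisation shows that your soup is active, and my best bet is that these small neurons already sit close to repetitive firing, leaving little threshold to remove. Soup tends to bring small and larger cells to a similar low threshold, so larger ones, which start higher, fall much further. Check by seeing how many of yours fire repetitively to a one-second step at two to three times rheobase with no added conductance.

Your result is also a 21% fall, which twelve cells could easily leave unresolved. Look at the paired differences in nS/pF and their confidence interval, scoring threshold as zero if soup alone makes firing repetitive. If your conductance increments are near 0.03 nS/pF, they are as large as the effect, so bracket threshold to 0.005–0.01. If a few cells shift strongly and the rest don't, you may be mixing subtypes, which live IB4 labelling would help separate.

Check the test voltage too. Holding cells at a fixed potential removes the depolarisation's contribution, whereas letting them drift can inactivate native sodium channels, so compare thresholds at −65 mV, each at that condition's own rheobase, and measure at rest separately.

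Next, I'd interleave some 30–40 µm neurons that spike only once, using the same soup. A clear fall there, perhaps by half, would point to cell type, and I'd use those cells for this readout. If neither size responds, try perforated patch to preserve signalling. If small nociceptors are your real interest, use rheobase and spike counts during a current ramp, or add a virtual potassium conductance and measure how much it takes to stop firing.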